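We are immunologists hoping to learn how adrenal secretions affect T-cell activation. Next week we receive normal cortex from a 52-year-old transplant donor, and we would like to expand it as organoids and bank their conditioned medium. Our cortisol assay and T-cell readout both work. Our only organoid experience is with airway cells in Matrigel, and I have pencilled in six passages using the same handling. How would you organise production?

Leave out the Matrigel and schedule collection by passage three. Airway stem cells can each found an organoid inside a dome. Adult adrenocortical cells divide far less and must join their neighbours, which gel probably makes difficult. Embedded cultures tend to turn adherent and lose most of their cells when passaged.

Make 24-well plates non-adhesive with 1.6% Pluronic F-127 for two hours at room temperature, followed by two PBS washes. Add around 30,000 dissociated cells per well directly in organoid medium. Its growth factors should be 200 ng/mL WNT3A, 500 ng/mL R-spondin1, 50 ng/mL each of EGF and FGF2, 25 ng/mL FGF7 and 100 ng/mL FGF10.

Look for floating organoids within a week, and avoid aspirating them at the three-day feeds. Divide recovered cells by seeded cells to choose each split. Six passages would add little, so scale up through extra starting wells. Confirm that ACTH increases cortisol before banking.

Experience with these cultures is still sparse. If you want to try gel, use a small reserve and compare recovery after splitting.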